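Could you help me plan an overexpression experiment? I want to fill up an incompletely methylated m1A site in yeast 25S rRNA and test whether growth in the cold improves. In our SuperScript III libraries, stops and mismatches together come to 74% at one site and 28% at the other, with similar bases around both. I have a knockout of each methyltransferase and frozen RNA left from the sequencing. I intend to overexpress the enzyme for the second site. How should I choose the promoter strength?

First find out whether that site has room for more methylation. Reverse transcriptase can pass m1A and insert the correct T, at a rate that can differ greatly between sites with similar neighbours. Your 28% site could already be almost full, in which case no promoter would deliver the increase you want.

1. Check the signal calculation. Let a be the fraction of reads covering the 3′ neighbour that end there, and m the mismatch fraction among reads covering the site. Then s = a + (1 − a)m.

2. Sequence the knockouts, confirm that each loses its signal, and correct for the remaining background.

3. For now, place each occupancy between its corrected s and 100%, assuming equal recovery of stopped and read-through cDNAs. Do not choose even a provisional target from these bounds.

4. Make the deciding measurement. Purify 25S rRNA from your frozen aliquot and both knockouts, and run nucleoside LC-MS with an isotope-labelled internal standard. Moles of m1A per mole of RNA equal (m1A/A) times the adenosines per molecule. Each knockout reveals the remaining site's occupancy. Allow roughly 10% error, and check that the two sum to the wild-type total. Matching oligonucleotides cannot replace this step, since their response may not transfer to native rRNA.

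5. Divide s by occupancy to obtain each site's detection probability. The evidence for unequal detection is narrow and offers no general correction factor, so this is your own check. Reuse each value only for that site and protocol.

6. If LC-MS shows a site clearly below full occupancy, try its enzyme under weak, medium and strong promoters. Screen by dividing s by that site's detection probability, treating the result as semi-quantitative. Choose the weakest promoter that reaches a plateau, and confirm by LC-MS before testing growth.

If both sites are nearly full, test cold growth in the knockouts instead.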